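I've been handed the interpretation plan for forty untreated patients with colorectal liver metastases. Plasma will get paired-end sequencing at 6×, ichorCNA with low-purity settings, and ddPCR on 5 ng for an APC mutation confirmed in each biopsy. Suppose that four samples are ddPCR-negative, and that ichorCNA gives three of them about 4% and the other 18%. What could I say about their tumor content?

I'd be reconciling a blank at one position with a number drawn from the whole genome. Absence of one sign doesn't limit the amount of its source. Equally, a small number needn't be a measurement, since estimators can return background when signal runs out.

If I let APC decide, I'd put all four near zero and might badly understate one patient's burden. Driver-negative plasma can carry substantial tumor signal, for reasons still unsettled. If I believed ichorCNA throughout, I might overstate the other three. It can plateau around 5% with exactly these settings, although many datasets go below 3%, or to zero despite tumor DNA.

So any conclusion needs our own floor, and I'll add held-out healthy donors and independently verified low-burden patient samples now. If they reach 4%, the three are unquantifiable. If 18% is well beyond them, it is a possible ddPCR miss. It implies an allele fraction near 9%, and the chance of sampling no mutant molecules would be exp(−300 × 5 × 0.09), or exp(−135), so low input couldn't explain it. I'd report it as plausibly real, and seek the same copy number changes in the biopsy and the next draw.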